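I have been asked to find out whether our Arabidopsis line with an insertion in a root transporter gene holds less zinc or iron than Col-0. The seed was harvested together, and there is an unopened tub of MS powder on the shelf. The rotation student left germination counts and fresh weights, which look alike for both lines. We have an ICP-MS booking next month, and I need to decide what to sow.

The tub is tempting, but commercial MS can contain citrate, which the standard formula lacks. At 50 µM, this chelator can lower seedling iron and open a zinc gap between genotypes. Sharing plates won't protect me if the lines respond differently.

So I'll weigh my own salts, in mg/L: NH₄NO₃ 1650, KNO₃ 1900, CaCl₂·2H₂O 440 (dissolved separately), MgSO₄·7H₂O 370, KH₂PO₄ 170, H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025, CoCl₂·6H₂O 0.025, FeSO₄·7H₂O 27.8 and Na₂EDTA·2H₂O 37.3.

I'll split the batch, add 0, 50 or 100 µM citrate, bring each to pH 5.7 with KOH, add agar and autoclave. Each line needs three pools of about 200 seedlings per medium at day 10, plus a later harvest because differences can emerge with age.

Then I'll calculate mutant/Col-0 ratios and test the genotype-by-citrate interaction. A gap that needs citrate gets reported as conditional, with the medium specified. The evidence for this effect is narrow, so these plates must tell me whether it applies to our line.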